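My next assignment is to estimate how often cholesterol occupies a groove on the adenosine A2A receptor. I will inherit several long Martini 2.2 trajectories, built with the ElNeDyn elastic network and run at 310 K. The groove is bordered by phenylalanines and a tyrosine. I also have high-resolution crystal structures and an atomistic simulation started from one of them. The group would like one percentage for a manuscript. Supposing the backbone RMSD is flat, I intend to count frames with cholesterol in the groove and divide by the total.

A flat backbone trace says nothing direct about the rings lining my groove. That matters because, in monoamine transporters modeled with Martini 2.2 and ElNeDyn, a core-facing tyrosine swings into the membrane and cholesterol binding at a crystallographic site changes considerably. Whether this receptor behaves similarly is an open question. If it does, my percentage would depend on a side-chain orientation I had never examined. I can find out from the files I am getting, before restraining anything.

First, for each bulky residue in or beside the groove, I will pick a core backbone bead that it initially points toward. I will plot the distance from its outermost bead to that bead over each whole run, against the value in the crystal structure mapped to beads.

If every residue keeps its orientation, I will report the occupancy from the network alone, however low it is.

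If one flips, I will calculate occupancy separately for inward and flipped frames. If both groups are well sampled and agree, the runs stand.

If they disagree, or either group is too small to judge, I will turn to the crystal structures and the atomistic run. A residue that also turns outward there stays free. One that stays inward there calls for a restrained rerun from the inward orientation. Inconclusive evidence means running both ways.

Should I need a restraint, I will first try V = ½k(x − x₀)² on the distance I plotted, which still allows tilting and diffusion. The mapped structure gives x₀, and k starts near RT/σ², with σ the atomistic standard deviation of the distance. For 0.05 nm at 310 K, that is about 1000 kJ/mol/nm². I will tune k for orientation alone, confirm that the residue stays inward, and report restrained and unrestrained occupancies.

I will make the distance plots first and let them determine whether any reruns are needed.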